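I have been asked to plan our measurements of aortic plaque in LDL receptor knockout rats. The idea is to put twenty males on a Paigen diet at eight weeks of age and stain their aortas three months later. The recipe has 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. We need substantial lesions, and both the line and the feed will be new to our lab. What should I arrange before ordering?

The natural move is to start all twenty together. But in young male Sprague Dawley ApoE em1Sage knockouts, which also clear blood lipids poorly, this recipe causes sudden death in about two weeks. Results differ between labs, and neither harm nor safety is established for LDL receptor knockouts. If ours respond the same way, I could lose them all long before staining.

We have no matching survival records, so I will feed three or four of our knockouts the diet for at least four weeks, beside matched rats on normal feed. I will check breathing and activity twice daily under approved humane endpoints, without expecting a warning before a death.

Any death or distress means withdrawing the diet, euthanizing rats that reach endpoints and getting prompt necropsies. I would then try a 15% fat Paigen recipe, with its own pilot.

If all stay well, I will start the cohort with normal-diet controls and keep watching for rarer or later deaths. Today I will order only the pilot animals.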